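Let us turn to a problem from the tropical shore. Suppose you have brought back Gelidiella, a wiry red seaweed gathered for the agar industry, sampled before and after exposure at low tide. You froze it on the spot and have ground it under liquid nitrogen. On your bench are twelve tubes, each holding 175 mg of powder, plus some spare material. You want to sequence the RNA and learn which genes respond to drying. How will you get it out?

Many of you will think of all that polysaccharide and reach for CTAB and lithium chloride, or a specialist kit. Ask instead what lineage you have. For an agar-producing red, start with guanidine and a silica column. You can expect roughly four times the CTAB yield, sometimes far more, and generally better integrity.

Why? The likely answer is that reds have relatively few interfering compounds, so what counts is stopping RNases quickly and avoiding losses during handling and precipitation. Browns, with their phenolics and viscous alginate, are where you should start with CTAB, using chloroform without phenol.

Use a standard plant column kit, or write this down. First, add 0.5 mL of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA to the powder before it thaws, and vortex for a minute. Second, centrifuge for five minutes at 15,000 g at room temperature. Third, take the clear supernatant, mix in the same volume of absolute ethanol, and pass it through a silica RNA column at 8,000 g for a minute. Fourth, with the same spin each time, wash once with 400 µL of 3 M sodium acetate and twice with 500 µL of 70% ethanol. Fifth, dry the column for five minutes at 13,000 g and elute with 20 µL of water. Finally, treat with DNase.

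Now, the evidence here is narrow, and season and condition could shift the outcome. Pilot your species in triplicate from a single batch of spare powder. Once a method yields enough, judge it on integrity, because plentiful RNA can still be broken. You want a 28S/18S ratio of 1.0 or above. Absorbance ratios should be near 2, but distrust them below about 80 ng/µL.

And do not extend this to every red. Chondrus, which makes carrageenan, can do better with CTAB, so for such species try both chemistries.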